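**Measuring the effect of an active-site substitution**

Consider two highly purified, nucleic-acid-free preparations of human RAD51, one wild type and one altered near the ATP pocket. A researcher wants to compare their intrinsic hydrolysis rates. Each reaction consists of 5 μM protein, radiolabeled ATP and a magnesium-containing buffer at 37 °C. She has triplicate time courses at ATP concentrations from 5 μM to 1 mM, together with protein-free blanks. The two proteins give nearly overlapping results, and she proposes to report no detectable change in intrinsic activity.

Extract an initial rate from each time course and compare the proteins through their fitted kinetic constants, just as for any other enzyme.

1. Convert the fraction of ATP hydrolyzed into product concentration, and subtract the matching blank to remove spontaneous breakdown.

2. Fit a line to the early points, preferably before a tenth of the ATP has been consumed. Its slope is v.

3. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] equal to 5 μM protomers. At the lowest ATP concentrations, the enzyme can bind an appreciable share of the substrate, so use the quadratic tight-binding form if Km proves comparable to [E].

4. Check that the highest ATP concentrations approach saturation and that the residuals show no trend.

5. Report kcat, Km and kcat/Km for both proteins with confidence intervals. These show how large a difference could have escaped detection.

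Matching RAD51 rates call for more suspicion when the reactions contain a large surplus of ssDNA. Stimulation of wild type is greatest near 3 nucleotides per protomer and weakens at much higher ratios, which can bring its rate down to that of a variant with nearly twofold lower turnover. Such experiments need a DNA titration of each protein so that their peaks can be compared.

These reactions, however, contain no DNA, and the question concerns intrinsic hydrolysis. Wild type cannot have been pushed beyond a DNA optimum, and a titration would add nothing to the answer. If the constants agree within suitably narrow intervals, the researcher should report her conclusion as proposed: the substitution has no detectable effect on DNA-independent ATPase activity.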